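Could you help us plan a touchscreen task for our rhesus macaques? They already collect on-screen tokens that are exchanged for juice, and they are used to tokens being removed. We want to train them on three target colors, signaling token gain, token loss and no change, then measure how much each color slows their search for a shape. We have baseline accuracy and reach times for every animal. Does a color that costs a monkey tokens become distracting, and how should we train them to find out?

Your payoff table matters most. For each color, calculate expected tokens after a correct touch minus expected tokens after a miss. The natural way to keep monkeys working is to remove one token for a hit and three for a miss, but that makes finding the loss color worth two tokens. Later distraction could then be ordinary reward learning.

1. Leave tokens unchanged after all errors and timeouts. A correct touch on the loss color removes one token 80% of the time and adds one 20% of the time. Use the opposite odds for gain and no change for neutral. Supply a starting bank, since net earnings will be near zero, and rotate color assignments across animals.

2. Pilot the deadline, plotting accuracy and omissions for each color across blocks. People playing for small sums mostly continue responding under these rules. I cannot promise that for practiced monkeys, so verify it before committing. If they quit, adding a large miss penalty would just restore the original problem.

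3. Make each target the color with the fewest correct touches so far, drawing randomly when tied. Totals stay within one, so weaker capture cannot be blamed on fewer successful selections.

4. Run shape probes without token outcomes, using gain, loss, neutral or no trained color as the distractor. Measure slowing from the trained neutral color, which controls for having been a target. Verify a gain effect, compare it directly with loss, and obtain a Bayes factor for loss versus neutral. Plan for small differences.

5. Look for deliberate refusal. We would ask people what caused their losses, but here you must use a weaker sign, such as rising omissions specific to that color. An animal that finds the color in order to refuse it should tend to show capture by it.

If loss and neutral look alike, avoid claiming suppression, because this test is poor at detecting it.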